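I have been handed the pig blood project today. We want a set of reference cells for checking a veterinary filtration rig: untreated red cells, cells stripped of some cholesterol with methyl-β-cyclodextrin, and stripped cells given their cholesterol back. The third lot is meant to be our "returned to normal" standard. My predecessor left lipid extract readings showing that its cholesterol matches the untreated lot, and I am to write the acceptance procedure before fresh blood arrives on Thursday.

I cannot accept a lot on those readings. Red cells can regain all their cholesterol while the cholesterol-enriched domains on the rim stay absent and filtration stays poor. Osmotic resistance can recover too, and biconcavity survives domain loss, so I need to see the domains on living cells.

I will split each animal's blood three ways while fresh, because cold storage removes domains. Extracts of washed cells will still tell me whether depletion worked and whether add-back overshot.

For imaging I need mCherry-D4, a non-lytic cholesterol probe, since filipin distorts cells at useful doses. I will prepare it in medium with 1 mg/mL albumin and spin out aggregates at 20,000 g for 10 minutes. Then I will label suspended cells at 0.55 µM for 25 minutes at 20 °C and wash gently. They get four minutes on poly-L-lysine, a medium change and four minutes to spread, followed immediately by confocal imaging. Temperature and spreading both alter domains, so I must hold them constant.

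A second attached aliquot gets 0.75 µM BODIPY-sphingomyelin for 15 minutes to identify central domains, which can return without the rim ones.

The deciding step is counting domains per cell face, with rim and centre scored separately. Brightness will not do, because the probe also binds without domains. I will confirm positions on unspread cells in uncoated chambers.

A lot passes only if content, counts and rim fraction (rim domains divided by all domains) match untreated cells. With no validated cutoff, I will fix tolerances beforehand from untreated replicates. If only content and central domains recover, the label will say so.

The evidence is thin, comes from room temperature and may not carry over to pigs. The probe might also influence position. Thursday's first job is therefore to see whether untreated pig cells have rim domains and lose them on depletion.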